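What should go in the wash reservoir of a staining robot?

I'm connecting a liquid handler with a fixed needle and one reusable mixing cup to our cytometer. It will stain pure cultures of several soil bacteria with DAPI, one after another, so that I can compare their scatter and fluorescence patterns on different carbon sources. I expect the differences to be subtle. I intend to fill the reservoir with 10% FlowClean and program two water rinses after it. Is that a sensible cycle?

Best answer: I would begin at 1%, and run a short check before committing.

Two rinses don't guarantee that the next sample is unaffected. On the OC-300, which also stains in shared chambers, washing with 10% or undiluted FlowClean slightly alters the DAPI fingerprint of live Kocuria rhizophila even with both rinses. At 1% that alteration is absent, and cleaning is about as good as at 10%. Going stronger isn't a dependable way to clean better, either. Undiluted cleaner does fine with some species but leaves as many cells of others behind as water does.

Your cup and your isolates won't necessarily behave the same way, so here is how to find out.

1. Mix 5 mL of FlowClean with 495 mL of ultrapure water.
2. Program three cycles, using water alone, 1% cleaner and your intended 10%. Each should run after every measurement, reach the needle, cup, ports and syringe, and finish with two ultrapure water rinses of the same path.
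3. Split a single culture among the three cycles, so that you aren't comparing different flasks.
4. Measure a water blank to establish the background.
5. With each cycle, run a few pairs in which a sample is followed by a water blank.
6. Subtract the background from each blank's cell concentration, and divide by the concentration of the sample before it. That fraction is your carryover.
7. Overlay the scatter and DAPI patterns from each cleaner cycle on those from the water cycle. This step matters most for your question, since a clean blank says nothing about whether cells stain normally.
8. Repeat with your other isolates, as the benefit of washing varies by species.

Expect some cells to get through. The OC-300 still carries over roughly 1–4% with the dilute wash, but use your own figure when judging minor populations.

If 1% gives the same patterns as water and comes close to the lowest carryover of the three, fill your reservoir with that.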